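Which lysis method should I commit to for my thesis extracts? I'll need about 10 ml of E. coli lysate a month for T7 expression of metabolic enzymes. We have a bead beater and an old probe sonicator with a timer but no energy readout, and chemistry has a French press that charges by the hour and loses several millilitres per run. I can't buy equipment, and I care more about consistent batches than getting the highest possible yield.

I'd commit to the sonicator. It handles 10 ml easily, and you can get consistent batches without an energy readout by fixing the tip, amplitude, depth, tube, volume and cell density. The French press is reproducible but loses too much at your scale. Bead beating is a good fallback if the sonicator drifts, though loading and recovery are fiddlier.

Resuspend washed cells in 1 ml of S30 buffer per gram, allowing roughly 10 g for your monthly supply. Sonicate 1.5 ml aliquots in ice water with a microtip, 10 seconds on and 20 off, at an amplitude that doesn't foam, typically 25 to 50%. Calibrate once by comparing 30, 60, 90 and 150 seconds of total on time, then choose the middle of the expression plateau, where small errors matter least. Spin at 12,000 g for 10 minutes at 4°C, pool, flash freeze in single-use aliquots and store at −80°C.

While calibrating, give half of each clarified extract a run-off (an hour at 37°C, then a second spin). It can restore some activity after over-sonication but may cost yield at the right dose, so choose the time and run-off together, using one of your enzymes.

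To catch drift, sonicate a fixed volume of water in an insulated tube before each prep and record the temperature rise. Harvest at the same OD, and compare each batch with a saved reference using GFP and one of your enzymes.

Best of all, make three to six months' supply at once. It keeps well, and a whole set of experiments can then share one batch.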